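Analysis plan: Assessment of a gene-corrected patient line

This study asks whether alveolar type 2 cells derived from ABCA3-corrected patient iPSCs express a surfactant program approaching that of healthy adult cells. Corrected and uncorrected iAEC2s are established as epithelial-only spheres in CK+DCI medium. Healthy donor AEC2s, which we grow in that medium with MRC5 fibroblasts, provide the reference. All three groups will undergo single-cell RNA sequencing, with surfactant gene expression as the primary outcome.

Only feeder-free iAEC2s will enter the primary comparison. Giving them the reference's fibroblasts would suppress SFTPC and induce KRT17-positive transitional cells within a week, which could be misread as failed correction. Donor cocultures will start about 21 days before a common capture, and the faster-growing iAEC2s about seven days before, to align confluence. Because evidence across lines is lacking, a one-week pilot will measure SFTPC and KRT17 with and without MRC5. Remaining differences from the reference will be interpreted as reflecting origin, feeders and culture duration together.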